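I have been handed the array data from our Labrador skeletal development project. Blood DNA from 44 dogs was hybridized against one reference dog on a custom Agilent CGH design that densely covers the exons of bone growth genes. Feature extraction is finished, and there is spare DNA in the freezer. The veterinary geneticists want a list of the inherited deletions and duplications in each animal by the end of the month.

These data arise from test and reference DNA competing for each probe, so losing one of two copies ideally gives a log2 ratio of −1, and gaining one gives +0.58. Labelling and GC effects add gentle drifts across many probes. ADM-2 scores an interval roughly as |mean log2 ratio| × √(probe count) / noise, which lets a long drift pass threshold 8 while a real exon deletion barely passes 6. If I raised the threshold to tidy the list, I could lose half the real variants and still keep artifacts. I need to judge how far individual probes move.

I will first check derivative log ratio spread, aiming for 0.2 or less and repeating arrays at 0.3 or more. Then I will run ADM-2 at 6, with centralization and GC correction on and Fuzzy Zero off, keeping intervals with at least two probes and an absolute mean above 0.3.

The decisive filter comes next. At least a third of an interval's probes, and two in a three-probe call, must reach +0.5 for a gain or −0.8 for a loss. Drifts seldom get that far.

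Afterwards I will look through every dog's profile, including targets without calls, and grade candidates as likely, possible or unlikely against their flanks and the overall noise. A colleague will review them too. Anything we report needs qPCR, since even convincing calls can fail, especially near centromeres. A few replicate hybridizations will indicate how much one run misses.

These cutoffs have had little validation, so before fixing them for dogs I will count the confirmed and refuted calls each setting keeps. My controls must include small variants, because large ones pass anything. If real variants look compressed, I will relax the probe cutoffs. I will not reuse the amplitude filters on tumours or mosaic animals, whose real shifts are shallow.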